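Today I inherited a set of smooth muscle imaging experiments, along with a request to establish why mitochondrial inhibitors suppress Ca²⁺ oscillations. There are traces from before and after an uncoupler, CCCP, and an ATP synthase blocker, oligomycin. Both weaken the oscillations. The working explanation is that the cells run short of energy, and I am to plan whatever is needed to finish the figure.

What else could make these drugs look alike? CCCP depolarizes mitochondria. Oligomycin leaves them polarized but keeps the respiratory chain reduced, encouraging reactive oxygen species (ROS) that can inhibit IP₃ receptor-dependent oscillations. I could get these traces without ATP ever becoming limiting.

My priority is therefore an antioxidant comparison. I need six conditions: vehicle, 1 µM oligomycin for 20 minutes, and 1 µM CCCP, each with and without 10 µM MitoTEMPO. I will express inhibition of spike amplitude and frequency as 1 − after/before, take one value per animal, and compare unpaired antioxidant and control groups directly by Welch's test.

I also need both total ROS and superoxide readings, since superoxide alone might look falsely reassuring. Pyocyanin and N-acetylcysteine will be my positive and negative controls.

If MitoTEMPO protects only against oligomycin, ROS contribute there, and CCCP probably acts through depolarization. Protection against both could mean a common oxidative cause. If inhibition persists, I will verify that ROS stayed down and then assay ATP. Other groups' results are inconsistent, so I cannot assume rescue in our tissue.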